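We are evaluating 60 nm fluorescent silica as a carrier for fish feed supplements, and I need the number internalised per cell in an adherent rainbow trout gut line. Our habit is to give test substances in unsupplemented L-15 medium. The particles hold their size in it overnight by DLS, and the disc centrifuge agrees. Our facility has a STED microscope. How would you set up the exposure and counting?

I would add serum to that L-15. Both of your sizing methods examine particles floating in liquid, yet silica that passes them can still gather into micrometre-wide masses on cells when protein is absent. Such masses overload STED photodiodes and cannot be segmented, while dimming the laser makes lone particles vanish.

1. Just before dosing, dilute the stock into L-15 with 10% fetal bovine serum. Try 9 × 10¹⁰ particles/mL, about 18 µg/mL at your size.
2. Expose a trial coverslip for five hours at the line's normal temperature, wash twice, and fix, including a membrane label.
3. Inspect the cell surfaces. You want separate spots, so reduce the dose if bright masses remain.
4. Once the trial looks clean, record whole-cell stacks, deconvolve, apply an Otsu threshold and watershed, and count objects wholly within the membrane outline.

Experience with this approach comes from one lung epithelial line, so the trial coverslip is your evidence that it suits trout cells. Remember that a spot may contain several particles, and that uptake without serum could be higher.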